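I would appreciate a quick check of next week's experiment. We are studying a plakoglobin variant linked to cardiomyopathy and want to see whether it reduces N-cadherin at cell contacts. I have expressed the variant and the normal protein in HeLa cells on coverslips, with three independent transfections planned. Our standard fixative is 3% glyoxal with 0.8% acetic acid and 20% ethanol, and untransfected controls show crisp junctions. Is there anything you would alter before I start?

Keep your fixative as it is. The acid becomes a concern in mouse heart tissue, where it sharply weakens N-cadherin staining and plain 3% glyoxal in PBS is the better starting point. Your samples are HeLa monolayers, and acidified glyoxal is effective in cultured cells, as your controls show. Fix variant and normal coverslips together for your usual time, stain them from one antibody mix, and hold the exposure constant. Then measure intensity at contacts between transfected cells, treating each independent transfection as one replicate.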